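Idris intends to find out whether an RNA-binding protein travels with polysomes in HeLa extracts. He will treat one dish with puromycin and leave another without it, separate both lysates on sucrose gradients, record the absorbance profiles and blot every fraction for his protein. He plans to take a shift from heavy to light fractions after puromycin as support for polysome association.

Most people would start with exactly this puromycin comparison, and here they would be right. Inhibitors complicate matters when the readout is proximity ligation with phospho-rpS6. There, strong elongation blocks can reduce the dots, and fewer dots alone do not prove release. Idris, however, will see directly where his protein sediments, and dismantling polysomes is the purpose of his drug. He should confirm from the absorbance trace that the polysomes collapse, compare the fraction blots and read a matching shift as support for association. The plan can go ahead unchanged.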